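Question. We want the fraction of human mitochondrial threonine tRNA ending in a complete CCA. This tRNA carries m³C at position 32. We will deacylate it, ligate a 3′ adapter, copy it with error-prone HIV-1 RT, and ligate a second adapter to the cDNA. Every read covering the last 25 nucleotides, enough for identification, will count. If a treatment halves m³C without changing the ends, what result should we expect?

Model answer. An attached amino acid would block ligation and hide complete ends, but deacylation removes it.

The enzyme seems to have been picked for its general sloppiness, which is an unreliable guide to performance at any particular obstacle. At m³C, HIV-1 RT actually stops more and mutates slightly less than the M-MuLV derivative ProtoScript II, at least in some conditions. That costs information whenever the measurement requires crossing the modified base.

Here, copying starts at the adapter, so the CCA and the identifying sequence are recorded before position 32 is reached. Ligation to the cDNA retains molecules that then stop. Halving m³C may lengthen some reads, but short and long reads count equally. Expect an unchanged CCA fraction, and use HIV-1 RT as planned.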